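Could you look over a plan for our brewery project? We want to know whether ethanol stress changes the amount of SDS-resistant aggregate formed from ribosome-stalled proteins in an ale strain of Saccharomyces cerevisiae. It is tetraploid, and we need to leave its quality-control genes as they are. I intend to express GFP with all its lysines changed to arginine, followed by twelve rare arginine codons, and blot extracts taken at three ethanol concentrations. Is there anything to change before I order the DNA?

The detail that matters is that your carrier is GFP stripped of its lysines. With Ltn1 active, removing them is sensible, because it hinders ubiquitylation and favours Rqc2's alanine-threonine (CAT) tails. But this GFP accumulates poorly, possibly because it misfolds. Stalled at arginine codons, it can acquire tails yet show no aggregates in plain extracts, and you could wrongly conclude that ethanol does nothing.

1. Order an HA-tagged Protein A ZZ domain instead, since it tolerates lysine removal. Change every lysine to arginine, using yeast-preferred codons to avoid extra stalls. Check the tag and junctions for lysines too.
2. Add a self-cleaving hammerhead ribozyme and then in-frame GFP, with no stop between them and the carrier. Ribosomes stall at the cut, where there is no poly(A) to encode lysines.
3. Make four versions: with and without lysines, each with and without a stop before the ribozyme.
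4. Blot the stop controls first. Their bands should be similar, and a much weaker lysine-free band means the carrier may not suit your strain.
5. Clear lysates at about 1,000 g for five minutes, since 16,000 g pellets aggregates. Boil in SDS, transfer the whole gel including the stack, and probe for HA.
6. Establish aggregates in unstressed cells before adding ethanol. Expect little sharp monomer, a tailed smear just above that position, and a much slower aggregate smear. Score the smears separately. The lysine-containing stalled chain should be largely degraded, and a discrete full-length fusion comes from uncleaved mRNA.
7. Confirm that deleting RQC2 removes both smears, using a laboratory strain if necessary.

If you see only tails, try proteasome inhibition plus immunoprecipitation, although this adds a stress of its own. The evidence for the design is qualitative and does not separate carrier from stall trigger, so keep both and pilot them in your ale strain.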